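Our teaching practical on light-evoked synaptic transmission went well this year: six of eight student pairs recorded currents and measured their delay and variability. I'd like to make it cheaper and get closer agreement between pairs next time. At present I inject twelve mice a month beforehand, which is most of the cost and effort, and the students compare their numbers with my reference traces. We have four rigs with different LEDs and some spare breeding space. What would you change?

I'd replace the injections with a transgenic line and calibrate all four rigs to a common standard. That removes the surgery and much of the variation in expression.

1. Choose a line you can maintain as one colony. VGAT-ChR2-EYFP gives robust IPSCs, while Thy1-ChR2-YFP suits excitatory responses, although direct photocurrents in recorded cells can confuse students. A Cre line crossed to Ai32 is better if you need a particular cell type. Keep AAV only if the lesson depends on one projection.
2. Set up two or three breeding pairs about three months ahead, and compare cage and genotyping charges with your present costs.
3. Share slices. One or two mice per session should supply four rigs, so four to six should cover the class, including a rehearsal.
4. Measure each LED's irradiance at the slice, match spot sizes and check onset with a photodiode. Start with 1 to 2 ms pulses every 15 seconds, and tape each rig's setting to it, comfortably above threshold, where latency is least sensitive to intensity.
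5. Standardise temperature, cell type and analysis, with 20 sweeps per cell, one onset rule and jitter defined as the standard deviation of latency.

Do rerecord your reference traces in the new line. Transgenic expression is often lower than viral expression, so latencies may be longer, and students would otherwise think they had made a mistake. With strong flashes and a direct connection, jitter is likely to stay about as low as before, because a delay that repeats on every sweep shifts only the mean. That may not hold in every line, so check it at the rehearsal.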